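Dear Ines,

What could raise a score while the thing it stands for stays put?

DNA vectors are often ranked by the percentage of cells they make glow. A vector carrying a brighter fluorescent protein can win without delivering more DNA, probably because fewer weakly expressing cells are lost in the background.

In certain brain scans, images are stretched to a standard size, and a fixed volume of the brightest signal is averaged. In small heads the target structure ends up oversized, so only its bright core is sampled and tracer binding reads high.

Both scores have a second input, and collecting more data won't remove it. Now to your plan.

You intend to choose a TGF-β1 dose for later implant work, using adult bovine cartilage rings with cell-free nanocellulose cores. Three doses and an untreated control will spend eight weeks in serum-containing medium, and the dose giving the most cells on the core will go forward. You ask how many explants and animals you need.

Before sizing the experiment, ask whether your groups will differ in something else that feeds the count. If so, replication will only make a misleading ranking more precise.

Your counterpart to brightness or head size is surface wear. Over weeks, cultured cartilage can shed its outermost layer, apparently freeing chondrocytes that spread onto the implant. TGF-β1 can limit this, so a protective dose could lose to a deteriorating control. Laboratories report mixed results, so find out whether it happens in your material.

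A reporter can be swapped and head size has a correction formula, but erosion must be measured. Run a pilot with several animals, fixing some explants fresh as a baseline. In every vertical section, count implant cells and grade the articular surface blind, from 0 for smooth to 3 for completely lost. Summarise each explant once, and compare doses both overall and at similar grades, though that matching is unvalidated. Then base your sample size on the pilot's variation, and choose the dose from erosion and counts together.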